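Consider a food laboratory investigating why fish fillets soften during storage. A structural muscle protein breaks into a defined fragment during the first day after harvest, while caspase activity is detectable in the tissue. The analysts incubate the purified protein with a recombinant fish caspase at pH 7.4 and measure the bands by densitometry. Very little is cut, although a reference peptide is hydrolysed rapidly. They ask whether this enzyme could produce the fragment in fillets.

Such data arise when an enzyme is assayed in a buffer designed to resemble healthy cytosol. Muscle acidifies after death, however, and activity on a peptide cannot predict how cleavage of a particular protein will respond.

Mammalian caspase-8 illustrates the risk. Its weak cleavage of gasdermin E becomes considerably stronger at pH 6.5. It uses Asp270, as caspase-3 does, and seems to bypass that enzyme in acidified cells. The evidence is narrow and does not establish that fish caspases prefer acid.

To find out, prepare one MES/HEPES buffer at pH 7.4, 7.0 and 6.5, adjusted at the assay temperature. Measure the muscle's pH and extend the series if it falls further. At each value, incubate 2 µM substrate with and without 100 nM caspase, initially sampling at 0, 30 and 120 minutes. Compare the cleaved fractions on one gel, and run the reference substrate at both extremes. In the most acidic buffer, confirm that an inhibitor and a cleavage-site mutation each eliminate the fragment. Only then vary enzyme dose, and report the pH with the verdict.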